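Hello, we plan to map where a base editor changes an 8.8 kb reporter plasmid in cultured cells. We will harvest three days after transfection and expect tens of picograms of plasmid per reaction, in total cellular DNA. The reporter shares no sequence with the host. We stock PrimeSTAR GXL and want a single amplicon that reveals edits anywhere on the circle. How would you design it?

Most people would fret about the cellular background, but your reporter offers specific priming sites, and even sub-picogram amounts can suffice in such mixtures.

I would concentrate on the word "anywhere". Every amplicon begins and ends with synthetic DNA, which erases any differences in the template at those positions. With the customary back-to-back pair, you would have some 50 bases in which edits vanish, and you could mistake them for a region that the editor spares.

Point the primers towards each other instead. You might expect to get nothing but the little fragment between them. With GXL and a circle of 8-11 kb, though, you also get the complete circle plus that fragment's length, at only slightly reduced efficiency. We don't know why it competes so well. It passes through both binding sites on its way round, so each is present internally.

Set the 5′ ends about 130 bp apart. Per 10 µL, use 0.25 U of enzyme, 200 µM dNTPs, 0.25 µM of each primer and up to a few nanograms of DNA. Run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes, then excise the band near 8.9 kb.

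Score each primer site using reads that run past that primer's 5′ end. These should retain the edits, although that hasn't been shown directly, so verify mixed calls there with an independent amplicon.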